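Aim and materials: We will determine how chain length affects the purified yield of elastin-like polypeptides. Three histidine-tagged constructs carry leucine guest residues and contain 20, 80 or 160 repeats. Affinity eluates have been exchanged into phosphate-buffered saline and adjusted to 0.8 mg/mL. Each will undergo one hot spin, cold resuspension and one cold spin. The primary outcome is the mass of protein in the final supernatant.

The 20-repeat leucine construct is at twice the concentration, roughly 0.4 mg/mL, above which cycling may fail. It can stay aggregated well below its assembly temperature while the longer chains redissolve. With gentle mixing alone, loss into the cold pellet could be misread as poor production.

Yield will therefore be measured after the following handling:

1. Heating will last only until aggregation, with prompt spinning and immediate chilling. Samples will not wait at room temperature.
2. Cycling will use 3 mL of buffer per milligram, and resuspension buffer will be ice-cold.
3. Before its cold spin, the shortest construct will receive 30 minutes of bath sonication on ice.
4. An unspun aliquot will be examined by dynamic light scattering at 5 °C. Sizes under about 10 nm indicate dissolution. Sizes of hundreds of nanometers will trigger more cold buffer and sonication.

Because findings differ between laboratories, we will verify recovery on pilot portions by running both cold-spin fractions on a gel. Pelleted product will be reported as handling loss.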